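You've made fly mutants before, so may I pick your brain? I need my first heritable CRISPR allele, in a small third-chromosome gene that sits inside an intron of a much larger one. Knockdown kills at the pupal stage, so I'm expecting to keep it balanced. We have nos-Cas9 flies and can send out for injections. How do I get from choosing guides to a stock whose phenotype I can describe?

I'd make small frameshifts early in the coding sequence, because a large deletion or marker cassette could disrupt the host gene and confuse your phenotype. Pick two guides with flyCRISPR Target Finder, downstream of the start codon in an exon shared by all isoforms, avoiding host exons, splice sites and predicted third-chromosome off-targets. Sequence the targets in your actual stocks first, since one polymorphism can block cutting.

Clone each guide into pCFD3 and have each injected into about 200 nos-Cas9 embryos, typically at 100 to 250 ng/µl, ideally with Cas9 on the X or second chromosome. If few fertile adults survive, as can happen with essential genes, integrate the guide at an attP site and cross it to Cas9 males, which avoids maternal Cas9 loading.

Cross injected adults individually to TM3/TM6B flies. From each of 10 to 20 fertile founders, cross about five TM6B sons singly to balancer virgins. Once larvae appear, PCR and Sanger sequence each father across the cut site, looking for mixed traces. From positive vials, intercross offspring carrying the mutant chromosome over TM6B, selecting against Cas9, and resequence the stock. Use TM6B with Tubby, so you can recognise homozygous larvae and pupae by their normal length. Keep two or three frameshifts from different founders, covering both guides, and an unedited line as a control. Allow about three months.

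Describe the phenotype in transheterozygotes and over a deficiency, since homozygotes can expose unrelated lethals. The deficiency will probably remove host sequence too, so check that your alleles complement a host loss-of-function allele and leave its splicing and expression normal. Rescue with a genomic copy of the small gene is the clincher.

To find the lethal stage, use a GFP balancer and follow about 100 non-fluorescent larvae at the knockdown temperature, also counting unhatched eggs. Invert vials before eclosion, since weak adults lost in the food can pass for earlier deaths. Nulls may die earlier than the knockdown, but they may also live, so keep viable frameshifts. Lethality can be an RNAi artefact even when somatic CRISPR agrees, because many unrelated insults kill flies. If they live, confirm that the protein is gone, then drive the hairpin in null and wild-type backgrounds. Death without a functional target indicates an artefact, while protection of the nulls suggests genetic compensation.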